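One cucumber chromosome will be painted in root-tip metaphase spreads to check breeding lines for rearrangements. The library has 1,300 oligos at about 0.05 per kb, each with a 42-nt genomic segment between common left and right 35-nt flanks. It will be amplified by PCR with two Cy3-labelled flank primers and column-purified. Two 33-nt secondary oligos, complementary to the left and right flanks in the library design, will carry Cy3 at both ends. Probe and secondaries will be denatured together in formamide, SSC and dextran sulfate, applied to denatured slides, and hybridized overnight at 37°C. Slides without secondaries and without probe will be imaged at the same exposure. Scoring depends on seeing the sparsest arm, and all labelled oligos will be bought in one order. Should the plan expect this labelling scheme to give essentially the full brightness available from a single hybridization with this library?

A library of 1,300 oligos at 0.05 per kb covers about 26 Mb with only one site every 20 kb, so the number of dyes per site could decide whether the sparsest arm is visible. The 33-nt secondaries are long enough to hold under ordinary formamide conditions at 37°C, and column purification should remove most leftover primer that could compete for them. Neither point suggests a large loss.

The strands need closer accounting. PCR produces both the designed strand and its reverse complement, each with one Cy3 from its primer, and a denatured chromosome offers a target for each. Both secondaries, however, are complementary to the flanks as designed. The designed strand can therefore carry five dyes, while its partner, whose flanks have the same sequences as the secondaries, carries only one. A fully occupied site holds six dyes where it could hold ten. The planned controls would hide this shortfall, because six dyes against two without secondaries would look like successful amplification.

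Could the other strand be labelled in the same mixture? Its secondaries would be complementary to the existing pair, and many would be spent annealing to one another. Yet after joint denaturation, a probe flank competes for a secondary on roughly the same terms as a free oligo of that sequence does. With all four balanced and in excess over probe, most flanks should still find a labelled partner, and the spare duplexes should wash away. Incomplete occupancy and quenching between neighbouring dyes may keep the gain below the theoretical two-thirds.

The plan should not expect full brightness, since it fills only about 60% of the available dye positions. The single order should include the two reverse-complement secondaries, also labelled at both ends, for use with the first pair in equimolar excess. One comparison of two against four secondaries, at equal exposure on the sparsest arm, should precede scoring of the breeding lines. The unamplified strand follows directly from the design, but the brightness recovered will have to be measured.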